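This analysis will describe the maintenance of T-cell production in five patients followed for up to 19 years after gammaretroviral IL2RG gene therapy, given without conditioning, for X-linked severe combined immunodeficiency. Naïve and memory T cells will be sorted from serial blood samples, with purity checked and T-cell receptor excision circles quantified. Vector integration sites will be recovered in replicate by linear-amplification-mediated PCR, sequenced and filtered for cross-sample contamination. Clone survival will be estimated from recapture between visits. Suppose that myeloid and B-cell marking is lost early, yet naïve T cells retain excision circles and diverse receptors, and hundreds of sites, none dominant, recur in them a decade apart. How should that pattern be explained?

Gammaretroviral vectors can activate nearby growth genes such as LMO2, so the tag could itself prolong a clone's life. However, that should favour a limited set of expanding clones. To explain hundreds persisting without dominance, many independent insertions would have to confer longevity without outgrowth, which is implausible.

Excision circles and diverse receptors in naïve cells point to continuing thymic production, while the loss of myeloid and B-cell marking argues against corrected multipotent stem cells as the source. We will therefore read the recurring sites as evidence of a polyclonal pool of long-lived T-lineage progenitors that sustains T-cell output for at least a decade.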